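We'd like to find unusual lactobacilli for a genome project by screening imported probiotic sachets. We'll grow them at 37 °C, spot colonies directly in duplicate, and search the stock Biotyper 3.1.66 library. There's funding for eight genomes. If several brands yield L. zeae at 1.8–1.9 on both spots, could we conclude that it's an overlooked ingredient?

Not yet. By selecting surprising names from weak matches, you also select for identification errors. A common organism can land on a rarer relative's entry, probably through similar profiles and imperfect reference coverage, and a duplicate can simply repeat the mistake.

Here the common organism is L. rhamnosus, so you could spend all eight genomes on familiar commercial strains. Evidence is limited to one laboratory, but with your material, method and library, L. zeae at 1.7–2.0 most likely means L. rhamnosus. Having thirteen reference spectra doesn't ensure that it finds its own.

Before booking sequencing, screen the candidates with L. rhamnosus primers known to exclude L. zeae and L. casei. Run those two and L. paracasei as negative controls, alongside authentic L. rhamnosus. Confirm positives by another assay, and reserve your genomes for isolates whose DNA is amplifiable but tests negative.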